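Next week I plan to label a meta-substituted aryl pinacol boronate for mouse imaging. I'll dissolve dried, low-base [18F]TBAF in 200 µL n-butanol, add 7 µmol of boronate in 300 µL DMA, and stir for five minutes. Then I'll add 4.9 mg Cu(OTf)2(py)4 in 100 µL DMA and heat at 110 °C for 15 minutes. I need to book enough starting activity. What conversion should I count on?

Notice that your mediator goes in last, just before the heat. A waiting period can only prepare an intermediate if that intermediate's ingredients are in the vessel. Otherwise a procedure may have all the right amounts and times and still perform as if there had been no wait.

Your five minutes are shared by fluoride and boronate, whereas the helpful intermediate is probably a complex of fluoride with copper. As written, I would guess at about 40% conversion, where roughly 80% may be available. Those figures come from thin evidence on one unhindered compound, but the risk is that you book twice the activity you need, or start raising the precursor load.

Swap your two additions. Stir the [18F]TBAF with the copper solution for 5 minutes at room temperature, then put in the boronate and heat as planned. At low loading this can roughly double conversion, and in your case it takes no extra time or material. Rehearse both sequences a few times at low activity, and base the booking on what your compound gives with copper going in first.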